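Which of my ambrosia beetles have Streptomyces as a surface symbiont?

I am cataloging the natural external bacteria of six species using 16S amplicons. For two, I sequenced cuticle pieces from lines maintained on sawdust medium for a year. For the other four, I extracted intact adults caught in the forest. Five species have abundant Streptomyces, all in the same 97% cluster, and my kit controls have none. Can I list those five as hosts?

Listing all five could turn gut residents and bacteria gained during rearing into natural surface symbionts. Intact adults yield DNA from inside and outside, and a 97% cluster can lump together bacteria living in different places. Reared insects may be truly colonized by something their wild relatives lack, which leaves kit controls clean.

Both problems occur in fungus-farming ants. Even there, acquisition rates are poorly known, and I cannot say how much either affects your beetles. You can check as follows.

1. Mark natural surface carriage as unknown wherever you have only reared or whole-body material. At present, that means all six species. Evidence that some other genus keeps its native bacteria in captivity would not change this.

2. Collect newly emerged and older adults from several independent wild galleries per species, and preserve them on the spot.

3. Dissect the relevant cuticle and the gut into separate tubes, and score them separately. Sequence directly, since culturing can make rare strains look important. Include blanks and, if available, a known wild carrier. This step and the previous one matter most.

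4. List a species as a surface host when wild cuticles are consistently positive above background. Streptomyces need not dominate the reads.

5. Score absence when adequately sampled wild cuticles are negative, limiting the claim to those populations and body sites. With zero positives in n galleries and reliable detection, the 95% upper limit on prevalence is 1 − 0.05^(1/n), or about 26% for ten. If the reared line is positive anyway, report probable laboratory acquisition.

6. Repeat the scoring with and without rarefaction, and with occasional carriers counted each way. Screen any published records you add for rearing time, tissue, method and replication.

To test acquisition itself, sample new lines at founding and again after months on your medium.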